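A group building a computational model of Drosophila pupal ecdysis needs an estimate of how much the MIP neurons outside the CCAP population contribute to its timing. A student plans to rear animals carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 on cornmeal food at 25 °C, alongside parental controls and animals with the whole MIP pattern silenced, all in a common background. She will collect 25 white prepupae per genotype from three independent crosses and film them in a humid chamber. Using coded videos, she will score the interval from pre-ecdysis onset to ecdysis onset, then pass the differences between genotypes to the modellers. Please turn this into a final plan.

The estimate depends on CCAP-Gal80 protecting exactly the intended cells. Gal80 blocks Gal4 wherever it is made, and a CCAP promoter fragment need not reproduce the peptide's distribution. If it is also active in other MIP neurons, those cells will escape silencing and their contribution will look falsely small. If it is too weak in CCAP neurons, residual Kir2.1 could produce a timing change that is credited to the wrong population. Neither failure is necessarily likely, but both would give believable numbers, and parental controls cannot expose them.

Kir2.1 also acts throughout development, so it could alter larval feeding or allow the circuit to compensate. Staging at the white prepupa and measuring an interval within the behaviour largely remove general developmental delay, although the result remains an effect of chronic silencing. Insertion effects are covered by the parental controls and common background, while humidity and coded scoring deal with drying and observer bias. None of these calls for more genotypes.

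The commonly used Kir2.1 transgene carries a GFP tag, which offers a direct view of the cells being silenced in the experimental animals themselves.

Before filming, the student should stain about six late prepupal nervous systems from each silenced genotype for GFP and CCAP, crossing in a reporter if her Kir2.1 is untagged. With Gal80 present, GFP should disappear from CCAP cells and persist in the other MIP neurons. If it does not, she needs another Gal80 line before proceeding. If it does, she should rear at 25 °C, film 25 animals per genotype from the three crosses and score the coded videos as planned. The modellers should then receive the differences from parental controls, with confidence intervals, as the effects of chronically silencing those verified cells.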